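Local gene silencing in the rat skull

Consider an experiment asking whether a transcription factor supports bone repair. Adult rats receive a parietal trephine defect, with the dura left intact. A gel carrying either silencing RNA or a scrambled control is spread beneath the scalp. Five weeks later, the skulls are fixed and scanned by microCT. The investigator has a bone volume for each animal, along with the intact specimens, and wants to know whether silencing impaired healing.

Repair proceeds on the outer surface, at the cut edge and along the dura, and a superficial gel may miss the last. In small adult mouse defects, the dural side supplies roughly 60% of new bone. Rat proportions must be measured in controls.

Overall fractional loss equals the sum of each site's share multiplied by its fractional loss. Halving sites that supply 40% removes only 20%, and old bone in the scanned region dilutes this further. Measure the sites individually instead.

1. Map knockdown in injured rats given the same gel regimen.
2. Before comparing groups, designate new bone area at the affected sites as the primary outcome.
3. Decalcify with both surfaces preserved. Stain central sagittal sections with hematoxylin and eosin, including at least 0.5 mm of flanking bone.
4. Identify old bone by its cement line, staining and collagen alignment. Trace new bone above it, beyond its cut end and beneath it.
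5. Average per rat and compare groups at each site.

Losses should follow the knockdown map. Report scan volume as a secondary outcome.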